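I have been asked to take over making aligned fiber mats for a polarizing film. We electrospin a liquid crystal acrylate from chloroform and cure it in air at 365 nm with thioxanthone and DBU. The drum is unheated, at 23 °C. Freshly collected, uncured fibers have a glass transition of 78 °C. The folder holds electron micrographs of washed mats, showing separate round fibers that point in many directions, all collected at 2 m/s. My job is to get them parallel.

A micrograph of a mat records two things: how the jet was laid down, and whatever the fibers did between landing and becoming fixed. I need to decide which of these I am looking at.

The second matters when an oligomer has its glass transition below room temperature. Such fibers keep flowing and relaxing until they crosslink, and air slows that reaction. With that kind of material, I would try a drum near 50 °C to bring gelation forward.

Ours, however, land 55 degrees below their glass transition. They are glassy on the drum and hold their shape without waiting for a network. They also come through washing round and separate, so I have no sign of a curing problem for heat to solve.

That leaves laydown, and the ordinary explanation is that the drum is too slow to take up the whipping jet. I will leave it unheated, keep the formulation, and raise the surface speed in steps. At each step I will measure the spread of fiber angles and check birefringence, stopping when alignment levels off or fibers start breaking.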